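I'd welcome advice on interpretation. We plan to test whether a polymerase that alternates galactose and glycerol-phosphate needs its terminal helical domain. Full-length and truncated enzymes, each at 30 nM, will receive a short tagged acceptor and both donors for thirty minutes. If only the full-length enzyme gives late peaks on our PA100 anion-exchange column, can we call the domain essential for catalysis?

Not yet, because you would be treating everything at one position as one substance. A readout with a single dimension merges whatever coincides along it. Plant engineers meet this when DNA integrated in the wrong place produces exactly the PCR band expected of a gene replacement.

In your case, briefly extended chains would merge with unused acceptor. A truncation that merely slows the enzyme, or makes it release chains sooner, could appear to abolish catalysis.

Galactose moves a short chain earlier on that column, and glycerol-phosphate moves it later, so it can acquire at least five repeats while scarcely shifting. Put both reactions on a 25% polyacrylamide gel with acceptor alone, no-acceptor reactions and single-donor controls, having checked that known short products separate. Stain with Alcian blue and silver, imaging first if your tag fluoresces. An acceptor-dependent ladder beyond single transfer would show that the truncated enzyme still polymerizes. Rely on HPLC only for single additions or longer polymer.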